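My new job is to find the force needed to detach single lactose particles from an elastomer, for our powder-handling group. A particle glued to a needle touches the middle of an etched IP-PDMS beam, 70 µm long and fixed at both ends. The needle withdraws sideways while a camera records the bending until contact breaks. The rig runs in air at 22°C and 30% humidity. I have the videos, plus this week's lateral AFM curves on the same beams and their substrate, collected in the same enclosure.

Does the calibration describe these beams as they are used? I would worry if they were measured dry and then put under liquid, as in cell work. Immersion can leave slender IP-PDMS about six times less stiff, with little more change from warmth or two days in medium. Here, both calibration and detachment happen in the same air. The dry stiffness is the right one, and I'll use it unaltered.

1. I'll confirm from the AFM log that the probe pushed at midspan across the thin width, along the needle's line of travel. The calibrated tipless cantilever should have a stiffness, k_c, within threefold of the beam's.
2. I'll fit the slow force curves and divide the substrate slope by the beam slope to obtain S.
3. I'll work out k = k_c/[(S − 1)cos²θ] for each beam, taking θ as the cantilever's tilt.
4. I'll check that the curves stay straight out to the deflections in the videos. If they bend, I'll use the curves themselves, and if they stop short, I'll extend them.
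5. I'll measure δ from the resting position to the position in the last frame before release, then calculate F = kδ. A small contact is effectively a point load, but contacts near an anchor need a higher local stiffness.
6. I'll accept only events in which one particle touches the beam and the beam returns to rest afterwards.

If 192EI/L³ comes out well below my measured stiffness, I won't assume that the AFM is wrong. That formula omits any tension left by fabrication, which is a possible though unproven cause of such gaps. Nor will I apply a stiffening factor derived for untensioned beams. I can report the detachment forces directly, with the temperature and humidity alongside them.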